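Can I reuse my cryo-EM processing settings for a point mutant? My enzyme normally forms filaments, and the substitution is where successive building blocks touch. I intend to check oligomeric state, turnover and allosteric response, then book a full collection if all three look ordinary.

Most people would rerun filament tracing, but that can miss the particles present. Human cystathionine beta-synthase P422L can look biochemically ordinary yet give only dimers and occasional tetramers on ligand-free grids. Its dimers may grip each other weakly, or a fragile domain may fail during grid preparation.

Take a few cryo-EM micrographs of mutant and wild type under identical conditions, with and without ligand. Should filaments appear only in wild type, a reasonable opening attempt is blob-picking free blocks (box 1.5–2 times their longest axis), plus larger picks for pairs, without helical symmetry. Book that screen first.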